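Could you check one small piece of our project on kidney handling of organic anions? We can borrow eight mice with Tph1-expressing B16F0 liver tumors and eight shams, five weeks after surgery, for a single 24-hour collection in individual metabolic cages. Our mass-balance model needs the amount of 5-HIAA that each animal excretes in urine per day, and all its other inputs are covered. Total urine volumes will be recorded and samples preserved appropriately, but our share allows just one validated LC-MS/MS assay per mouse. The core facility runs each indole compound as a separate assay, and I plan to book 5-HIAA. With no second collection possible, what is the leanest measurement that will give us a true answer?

Daily urinary excretion is concentration multiplied by 24-hour volume, so the check is whether anything could make that product misrepresent the 5-HIAA leaving the animal. Tumor-bearing mice may drink differently or have altered kidney function. Recorded volume accounts for dilution, while a renal change in output is part of what the model needs. Creatinine normalization would add nothing essential and could mislead if the tumors cause muscle wasting.

A low value could also arise because serotonin is stored in platelets or diverted to other products, including its glucuronide and 5-hydroxytryptophol. That would matter if 5-HIAA were standing in for total serotonin production. Here the required quantity is excreted 5-HIAA itself, so other indoles are not missing terms. Likewise, 5-HIAA derived from gut or diet is still a real part of the urinary output, and need not be separated from the tumor's contribution.

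Analytical error is another candidate. Appropriate preservation addresses degradation, and a validated LC-MS/MS method should distinguish related indoles, control matrix effects and handle concentrated samples by routine dilution. None of these calls for a second analyte.

Collection is the remaining source of error, since mouse urine volumes are small. Evaporation from the collection tube raises concentration as it lowers volume, leaving the product unchanged. Droplets retained on the funnel do remove some analyte, but that is an ordinary limit of metabolic cages, managed by standard collection technique, and no different choice of assay would correct it.

Book the 5-HIAA assay as planned, on one aliquot of each mouse's mixed 24-hour urine, and multiply the concentration by that mouse's total volume to obtain the amount per day. Confidence is high that this single measurement supplies what the model requires.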